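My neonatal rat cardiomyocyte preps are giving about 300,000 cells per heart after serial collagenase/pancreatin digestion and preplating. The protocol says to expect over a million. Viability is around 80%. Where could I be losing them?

Most likely they're still in the tissue, since 80% viability with a low yield fits incomplete digestion. If obvious pieces remain at the end, mince to about 1 mm, triturate gently with a wide-bore pipette each round, and continue until only pale wisps are left. That usually takes five to eight rounds of 15 to 20 minutes with agitation at 37°C. Collagenase lots vary, so dose by activity, starting around 100 U/ml of type II with 0.6 mg/ml pancreatin.

The next suspect is preplating, because myocytes also stick given time. Limit it to 45 to 60 minutes on uncoated plastic, then rinse the dish gently twice and keep the rinses.

Collection can cost you cells too. Discard only the first short, bloody digest, and put each later harvest straight into serum. Add DNase I at 20 to 50 µg/ml so stringy clumps don't carry cells onto the strainer, rinse the mesh, and spin at about 200 g for five minutes.

To find the loss in one prep, count the pooled digests, then count again after straining and after preplating. A low first count means digestion. Losing a third to a half at preplating is normal, but lots of beating cells on that dish two days later means you left myocytes behind.

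If digestion stays poor, try another collagenase lot or an overnight cold trypsin pretreatment, using pups one to two days old.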